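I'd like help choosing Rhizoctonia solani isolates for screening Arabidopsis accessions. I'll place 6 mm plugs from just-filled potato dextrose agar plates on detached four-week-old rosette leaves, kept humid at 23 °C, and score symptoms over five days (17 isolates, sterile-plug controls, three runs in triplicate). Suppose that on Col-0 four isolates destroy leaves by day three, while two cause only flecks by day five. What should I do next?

The first thing I'd consider is whether your scores just reflect mycelial growth, since a fast isolate could cover a leaf sooner and look more aggressive. That could reshuffle isolates with similar scores, but it would have to be a very large effect to explain your extremes. Each plug puts established mycelium directly on a small leaf, and Rhizoctonia typically grows very roughly a centimetre or more a day on agar at this temperature. Even an isolate growing at half that rate has time to spread across the leaf in five days. Flecks suggest that the fungus made contact and the infection stalled. You will also know how long each plate took to fill, so a severely slow isolate would be obvious.

The other consideration is that detached leaves senesce and can be more susceptible than attached ones. Over five days, with healthy sterile-plug controls, that is unlikely to create such a large contrast between isolates treated identically. It also makes the limited damage from the two weak isolates more convincing. It does mean that your results describe leaf infection and may not carry over to roots.

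If the pattern holds across your three runs, I'd treat the four as aggressive and the two as weakly aggressive on Col-0 leaves, and move on to the accessions. Take one or two of the most consistent aggressive isolates to look for resistance, and one or both flecking isolates to look for accessions more susceptible than Col-0. Start with a modest, diverse panel and include Col-0 in every run. Score the aggressive isolates daily from day one, because partial resistance may appear only as a delay before collapse, and follow the weak ones to day five. Then confirm the most interesting accession differences on intact plants.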